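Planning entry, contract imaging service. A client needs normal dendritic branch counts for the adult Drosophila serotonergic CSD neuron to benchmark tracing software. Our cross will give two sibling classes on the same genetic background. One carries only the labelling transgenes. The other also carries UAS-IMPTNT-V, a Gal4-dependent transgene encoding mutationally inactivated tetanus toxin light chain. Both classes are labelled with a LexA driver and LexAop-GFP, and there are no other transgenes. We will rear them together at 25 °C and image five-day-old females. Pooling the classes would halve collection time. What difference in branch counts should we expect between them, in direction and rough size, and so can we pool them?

It helps to follow the extra transgene from the cross to the finished image and ask where it could touch the neuron. A UAS transgene needs Gal4 to switch it on. These flies have only LexA, which recognises a different DNA sequence, so the driver will turn on GFP and leave the toxin gene essentially silent. For the same reason, the UAS sites will not draw LexA away from the reporter and dim the labelling.

UAS constructs can leak a little without Gal4, so suppose some protein is made during development. Active tetanus toxin light chain cuts synaptobrevin and blocks transmitter release, which could plausibly alter an arbor. This version has been mutated to remove that cutting activity. An effect would therefore need both meaningful leak and some leftover activity, and trace amounts of a disabled enzyme are a poor candidate for reshaping dendrites.

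The inserted DNA also sits somewhere in the genome and could disturb a nearby gene. However, these flies carry one copy alongside a normal chromosome, and nothing here suggests a dominant effect on branching. The siblings otherwise share their background, food and temperature, and are imaged at the same age and sex.

Last come dissection, imaging and counting, where faint twigs are most easily lost. Both classes carry the same label and get the same handling, so neither should lose more than the other. Individual flies will differ, but that scatter belongs in a normal benchmark.

Expect no meaningful difference in either direction, with any gap between the class averages well inside ordinary fly-to-fly variation. Pool the two classes and collect as planned. I am confident in this, although it is a prediction from the genetics and not a measurement.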